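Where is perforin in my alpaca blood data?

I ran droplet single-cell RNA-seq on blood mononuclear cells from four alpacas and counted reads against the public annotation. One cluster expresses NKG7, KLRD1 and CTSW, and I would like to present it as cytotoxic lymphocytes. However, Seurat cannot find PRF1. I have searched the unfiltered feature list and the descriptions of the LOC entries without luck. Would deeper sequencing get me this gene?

Best answer: More reads cannot create a row that your annotation lacks. First check whether perforin is being counted under an unrelated gene's valid symbol, which both of your searches could miss. This appears to happen in a horse EquCab3.0 annotation, where mast cell tryptase is called RET. I don't know whether alpaca perforin has a similar problem, but you can test it.

Your other markers already identify the cluster, so run `FindMarkers` on it with `only.pos = TRUE` and sort by fold change. Read the top few dozen names for anything that makes no sense in a cytotoxic lymphocyte.

Then comes the deciding step. Extract each odd gene's protein from the exact reference you counted against, and align it with human perforin. A real match should have roughly 550 residues and align along its length, including the MACPF and C2 domains. Don't rely on the product description, which may repeat the naming error.

If one matches, plot its existing symbol beside NKG7, put both names on the figure, and fix the mapping before orthologue or pathway analysis. If none matches, rename nothing.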